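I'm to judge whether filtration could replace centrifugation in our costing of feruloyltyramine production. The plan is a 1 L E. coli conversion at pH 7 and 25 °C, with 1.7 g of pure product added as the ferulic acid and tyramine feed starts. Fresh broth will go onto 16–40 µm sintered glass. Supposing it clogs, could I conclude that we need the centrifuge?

Cells are the obvious suspects, but E. coli is far smaller than those pores.

What matters more is that we supply solid before any has formed, then test something sensitive to particle size. A given mass growing on many particles leaves each one small, and fine particles pack into a resistant cake. Added solid can therefore decide the outcome of a filtration test.

Our 1.7 g is a seed charge, about 5% of the expected product. In this broth such a charge promotes clogging, possibly through finer particles, though the evidence is thin and size is unmeasured. I could end up costing a centrifuge to solve a problem we had introduced.

So I couldn't draw that conclusion. Seeding removes the supersaturation spike but worsens filtration, without raising titer or preventing the temporary fall in respiration. I'll omit the crystals, let dissolved product climb to 1.4–2 mM and precipitate by itself, and time the filtration of that broth on harvest day.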